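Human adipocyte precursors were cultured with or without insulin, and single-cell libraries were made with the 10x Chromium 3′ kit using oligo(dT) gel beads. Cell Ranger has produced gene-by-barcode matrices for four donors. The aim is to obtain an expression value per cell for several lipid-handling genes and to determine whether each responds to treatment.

The right summary follows from how molecules become counts. In a probe-based assay such as Flex, a gene's expected total is its abundance multiplied by the summed efficiencies of about three probe pairs. Those can differ more than a hundredfold, which is a reason to inspect per-probe means and consider averaging only the stronger probes.

These libraries, however, were primed with oligo(dT). Transcripts were captured by their poly(A) tails, reverse transcribed, and counted by unique molecular identifier. There are no gene-specific probes to inspect or discard, so the ordinary gene count is the right starting point.

Write the expected count as abundance × gene detection efficiency × cell sampling depth. After routine cell quality control, adjust for depth with value = ln(1 + 10,000 × gene count / total cell count), and use that for plots. When the same gene is compared across treatments, its detection efficiency largely cancels, provided it stays constant.

To test the insulin response, sum the raw counts within each donor and condition. Then fit a standard count model with donor and treatment terms.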